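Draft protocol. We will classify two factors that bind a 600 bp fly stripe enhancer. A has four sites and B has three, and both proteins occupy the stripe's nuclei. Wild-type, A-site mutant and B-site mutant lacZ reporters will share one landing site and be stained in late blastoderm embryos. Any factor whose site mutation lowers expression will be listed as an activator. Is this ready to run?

Comments. Each mutant removes one input and leaves the other in place. Wherever a retained piece can suppress the whole, a dead construct may conceal a perfectly capable remainder. A receptor displayed on yeast, for instance, can be barely detectable until a short greasy segment is trimmed off, probably because that segment traps it inside the cell.

Here the retained piece could be B's sites. If A's job is to stop B repressing, the A mutant goes blank, while the B mutant changes little or even dims. The draft could then list two activators and miss a repressor.

Neither role can be assigned until you know whether removing both sets restores the stripe. Amend the draft as follows.

1. Add a reporter with all seven sites mutated, even if the A mutant is blank.
2. Stain all four lines in one batch, normalizing to a co-stained reference.
3. Calculate B mutant minus wild type, and double minus A mutant.
4. Where mutating A lowers expression, infer counter-repression if the first difference is near zero or slightly negative and the second clearly positive. Without rescue, A remains a plausible activator.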